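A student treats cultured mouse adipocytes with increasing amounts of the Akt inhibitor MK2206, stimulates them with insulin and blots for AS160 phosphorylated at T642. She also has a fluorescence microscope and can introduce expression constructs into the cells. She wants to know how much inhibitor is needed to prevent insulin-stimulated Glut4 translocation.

**1. Should she increase the dose until the band disappears?**

No. MK2206 can eliminate translocation while leaving considerable T642 phosphorylation, so a surviving band need not represent any surviving function. Insisting on its disappearance rejects effective doses in favor of excessive ones. A threshold, other sites or other substrates might explain the mismatch, but the mechanism is unsettled. Her blot confirms Akt engagement and should carry no cutoff.

**2. How should she find the dose?**

She should measure the event she wants to stop. After expressing HA-Glut4-GFP near endogenous levels, she serum-starves the cells for two hours. She applies vehicle or MK2206, in half-log increments from 0.01 to 10 µM, for 60 minutes, followed by 30 minutes with or without 1 nM insulin. She stains unpermeabilized cells for HA and measures background-corrected HA/GFP in roughly 50 cells per condition, across three or more experiments.

The fraction of the response left is (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone). She takes the smallest dose that brings this within a tolerance chosen beforehand for her noise, such as 5–10%. Around 1 µM is likely to suffice. Because findings differ among laboratories, she should compare her own translocation curve with her blots, and repeat the titration for other cells, insulin levels or timings.

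**3. What shows that the block is due to Akt inhibition?**

Rescue shows this, whereas a viability test cannot. She co-expresses the drug-resistant mutant Akt2-W80A, also near endogenous levels. It should leave the response unchanged without drug and restore normal translocation at her chosen dose, with an insulin dose-response like that of uninhibited cells. Beyond 1 µM its resistance is not established, and failure could reflect either inhibition of the mutant or off-target action. A usable dose gives both full block in control cells and full rescue in mutant cells.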